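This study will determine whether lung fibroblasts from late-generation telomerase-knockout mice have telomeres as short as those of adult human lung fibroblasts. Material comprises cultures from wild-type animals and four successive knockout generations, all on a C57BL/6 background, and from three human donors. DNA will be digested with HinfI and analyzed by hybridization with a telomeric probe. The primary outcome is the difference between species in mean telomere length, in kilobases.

Subtelomeric DNA will be subtracted before the species are compared. It contributes roughly 10 kb to mouse HinfI fragments but only a few kilobases to human ones, so equal fragment sizes can conceal substantially shorter mouse repeats.

All mouse digests will be quantified fluorometrically, loaded equally on one pulsed-field gel and probed after denaturation. Later generations will also be run on a constant-field 0.7% gel to recover fragments below about 5 kb.

Background-subtracted intensities ODᵢ at lengths Lᵢ will yield total signal, I = ΣODᵢ, and mean length, M = I/Σ(ODᵢ/Lᵢ). Since signal scales with repeat content, the intercept of M = S + kI, fitted per gel, will estimate the mouse offset. Acceptance requires linear fits and compatible intercepts.

The primary outcome will use M − S and separately corrected human lengths, with uncertainties and raw means reported. Quantitative FISH of mouse and human metaphases on a shared slide will check the corrected ratio. Where M approaches S, the subtraction becomes too uncertain, and nanopore sequencing will be used instead.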